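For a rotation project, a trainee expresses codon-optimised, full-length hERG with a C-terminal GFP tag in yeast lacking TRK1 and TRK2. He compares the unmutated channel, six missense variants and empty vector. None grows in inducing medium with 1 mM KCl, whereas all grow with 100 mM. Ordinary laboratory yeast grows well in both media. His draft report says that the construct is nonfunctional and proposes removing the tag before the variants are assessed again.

The draft would wrongly declare a possibly functional channel dead and send him off to reclone it. At 1 mM KCl, even working hERG is not expected to rescue this host.

**1. Why do the results say so little about activity?**

hERG rescues at about 5–10 mM, and he has tested only either side of that window. At 100 mM the host needs no help. Yeast's membrane potential, estimated near −200 mV, probably keeps hERG mostly closed, although this explanation is untested. The channel lowers the potassium requirement only modestly. Ordinary yeast validates nothing, because its transporters cope with trace potassium, and a C-terminal GFP tag is not known to impair rescue.

**2. What should he do next?**

1. Prepare the actual assay medium at 0, 1, 2, 5, 7.5, 10, 15, 20, 30 and 100 mM KCl. It should be inducing and buffered to pH 6.0 without potassium. Ammonium, pH and contaminating potassium can all move the threshold.
2. Pregrow unmutated hERG and empty vector with 100 mM KCl, wash thoroughly, and inoculate at OD 0.05.
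3. Record for four to five days at room temperature. Verify rescue before using 30°C.
4. Calculate each rate as the slope of ln(blank-corrected OD) against time, and subtract the vector's rate from hERG's.
5. Choose the largest reproducible difference at which the vector remains nearly flat. This lies just below the host's own threshold, and 7.5 mM is a reasonable first guess.
6. Score the variants against both controls there, checking for similar growth at 100 mM to exclude toxicity or unhealthy cultures.

**3. How will he know the assay is trustworthy?**

The controls must separate in his own hands, since the evidence is narrow and reports from different labs disagree. If both stay flat, he should raise potassium, and if both grow, he should lower it. A known inactive allele will test whether the assay can distinguish variants, which is not yet established.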